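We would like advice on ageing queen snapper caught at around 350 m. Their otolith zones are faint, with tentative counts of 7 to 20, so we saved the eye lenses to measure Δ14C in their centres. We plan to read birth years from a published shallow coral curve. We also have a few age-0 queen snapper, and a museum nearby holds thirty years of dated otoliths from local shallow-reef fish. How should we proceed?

Reading dates straight from a coral curve is the usual approach, but it turns any difference between that colony and local fish into an age error. On the decline since about 1980, estimated age − true age ≈ −(coral Δ14C − local known-age Δ14C) / |slope|. A curve running 5‰ high and dropping 2.3‰ a year takes roughly two years off each fish. A tight fit offers no protection, and the colony's surroundings will not reveal the direction.

First, establish what local fish record in surface water. Choose 25 to 30 museum otoliths across sites and decades. Take age-0 specimens whole, and mill adult edges to about 0.2 mm along the ridges next to the sulcus. Regress their Δ14C on the midpoints of formation and calculate 95% prediction intervals.

Second, compare this line with the coral in slope and level during overlapping years. That measures the offset. Work from the local line if they disagree.

Third, test the lenses. Their carbon comes from surface-derived food, so they may avoid the depletion that deep water causes in otolith cores. They remain a possible alternative that needs its own check, since support for this method comes from otoliths of a few shallow-reef species up to about 20 years old. See whether lens cores from your age-0 fish fall within the intervals. If they do not, this reference cannot validate your adults.

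Fourth, isolate the adult lens centres, keeping them free of later layers and similar in size to the juvenile material. Date each as capture year − otolith zone count + spawning time as a fraction of the year + half the period the lens core represents, in years.

Finally, add up their squared departures from the local line. Do so again with every age raised and lowered by one, two and three years. The counts are supported if no shift fits best, and are too low if added years fit best. Near ties leave a year's bias possible. If you cannot link the juveniles' carbon to the reference water, report the outcome as inconclusive.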